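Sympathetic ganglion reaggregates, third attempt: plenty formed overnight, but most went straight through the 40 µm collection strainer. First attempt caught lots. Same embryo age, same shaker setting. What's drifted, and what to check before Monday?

Most likely the aggregates are smaller because a different number of viable cells went in per ml, probably fewer. Plenty forming suggests that adhesion is working, and a modest shift from, say, 50 to 35 µm would transform what the strainer catches. Compare your yields and any photographs across attempts, then seed by live count at the first run's density. If cells are scarce, set up fewer wells.

Next I'd suspect the dissociation. Longer digestion or a fresher enzyme can strip adhesion molecules and delay aggregation, so match the original timing and quench thoroughly. Your trituration may also have improved, meaning that the first catch included undissociated fragments. A look at the suspension at seeding will show whether you're starting from single cells.

The third candidate is the swirl. The same rpm gives different mixing with a different volume, dish or orbit, so restore the originals and count the actual revolutions with the platform loaded. Check that the medium and NGF match too.

Before Monday, measure some of the flow-through if you still have it. Compact spheres below 40 µm confirm a size problem, whereas ragged pieces and single cells suggest that loose aggregates broke during collection. In that case, use a wide-bore, BSA-coated tip, a pre-wetted mesh and gravity alone, and rinse with calcium-containing medium, since cadherins need calcium. Confirm that both strainers really were 40 µm.

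On Monday, run your best estimate of the original density alongside half and twice that, in identical volumes, and photograph each before straining. Half is worth including because crowded enteric neural cells can form more numerous, smaller aggregates, though sympathetic cells may not do the same. If only one well gives a good catch, adopt that density. If all are small, give them another day, and try about 10 rpm slower on the following run.

Keep the flow-through this time. Healthy small aggregates can be recovered on a 20 µm mesh or by spinning at about 100 g for two minutes, and may be perfectly usable if size isn't critical.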